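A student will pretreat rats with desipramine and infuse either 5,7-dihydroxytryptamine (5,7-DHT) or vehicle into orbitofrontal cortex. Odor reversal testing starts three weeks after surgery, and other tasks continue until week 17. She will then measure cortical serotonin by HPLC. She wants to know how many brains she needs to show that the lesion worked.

**1. What produces the serotonin value measured at week 17?**

It reflects the initial loss plus months of recovery. Local infusion largely spares raphe cell bodies, whose axons probably regrow. Expect orbitofrontal serotonin near a fifth of sham at three weeks, but near sham beyond three months. Medial prefrontal lesions recover only partly.

**2. Which brains should she assay, and how many?**

Extra terminal brains cannot reveal a vanished deficit. She needs a separate, identically infused cohort with its own shams, collected as reversal testing starts. For 80% power at two-sided alpha 0.05, each group needs about 16 × (SD/difference)² + 1 rats. Assuming an SD of 35 percentage points and an 80-point deficit, that rounds up to five, plus spares.

**3. Should she exclude rats whose final serotonin is normal?**

No, because they may have been deeply depleted during reversal. The early cohort validates the procedure, although not each tested rat's lesion. Evidence on recovery timing is thin, so claims about later tasks require another collection at that stage.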